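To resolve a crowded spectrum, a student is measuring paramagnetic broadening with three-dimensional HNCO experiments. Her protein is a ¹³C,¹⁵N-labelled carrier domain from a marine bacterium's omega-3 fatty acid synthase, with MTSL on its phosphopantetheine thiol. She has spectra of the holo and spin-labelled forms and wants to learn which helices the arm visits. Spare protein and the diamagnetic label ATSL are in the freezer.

**Which sample should supply her diamagnetic intensities?**

She should reuse the spin-labelled one, because reducing MTSL adds just one hydrogen atom. After finishing the paramagnetic experiments, she adds five equivalents of ascorbic acid from a 200 mM stock and leaves the tube for two hours at 25 °C. She rechecks the pH, confirms that the returning peaks have stopped growing, and repeats the HNCO.

**Why would ATSL-labelled protein of the correct mass be insufficient?**

Mass says nothing about conformation. ATSL can make a swinging arm settle into two long-lived states, probably docked on the surface, which split the most informative signals. A third dimension does not reunite them. Dividing by one component would roughly double the intensity ratio and place the label too far away.

**How can she tell whether her reference is sound?**

She overlays it on the holo spectrum, looking for single peaks with only small shifts, and rejects it if peaks are doubled. The problem is documented in only one protein, so this overlay is how she learns what hers does.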